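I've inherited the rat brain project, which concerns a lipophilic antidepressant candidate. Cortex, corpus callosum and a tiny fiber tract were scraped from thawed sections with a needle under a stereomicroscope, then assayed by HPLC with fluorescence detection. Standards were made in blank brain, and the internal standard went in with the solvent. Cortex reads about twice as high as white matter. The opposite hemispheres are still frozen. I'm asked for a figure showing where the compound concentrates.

A figure drawn today could put cortex on top when white matter really holds more. Drug may decay on a warm slide or stay bound during extraction, to a different extent in each tissue. Our standards joined afterward, so they would look fine either way.

I need those opposite hemispheres. I'll cut out cortex and corpus callosum while cold, homogenize them conventionally, and assay them. For each rat and tissue, I'll divide the scraped concentration by the homogenate concentration. The geometric mean across rats, with its confidence interval, gives that tissue's recovery, f.

Then the corrected cortex-to-callosum ratio is the raw ratio × f(callosum) / f(cortex), with both uncertainties carried through. If callosum recovery is less than half that of cortex, our ranking flips.

The tiny tract can't be cut out in bulk, so I'll assume the callosum factor, say so, and try other plausible values. I'll also test bench stability in both matrices and shorten the time slides spend warm. The legend will identify every scaled value.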